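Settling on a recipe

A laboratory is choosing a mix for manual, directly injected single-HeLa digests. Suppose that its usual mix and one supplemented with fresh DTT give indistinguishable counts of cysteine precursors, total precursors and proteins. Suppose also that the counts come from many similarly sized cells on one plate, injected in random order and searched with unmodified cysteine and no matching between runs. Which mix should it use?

Manual single-HeLa digests lacking a reductant can leave cysteine peptides undetected, which is why DTT without alkylation is the normal starting choice. Results differ between laboratories, however, and each should compare its mix with and without DTT. Here that comparison is already in hand, well replicated and randomized. Because cysteine was searched as unmodified, fixed carbamidomethylation cannot be masking a recovery. The result describes this laboratory's own workflow and takes precedence over a gain seen elsewhere. The laboratory should keep its usual mix.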